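# Counting DRG neurons when a viral tag stains weakly

In mouse dorsal root ganglia (DRG), Cre-dependent GluCl channels delivered by two intrathecal AAV9 vectors with a short CAG promoter give weak tag immunostaining, even after four to six weeks. Neurons in fixed sections are hard to classify as positive or negative, so relying on anti-GFP staining can cost you a dependable count. Weak staining does not mean that the channels are nonfunctional. Test your staining first, and keep RNAscope in situ hybridisation ready.

1. Immunostain a few sections from injected Cre-positive and uninjected mice, saving adjacent sections RNase-free. Image identically and plot intensity per neuron. If positive neurons form a distinct group, the rest match uninjected tissue, and counts barely change with the threshold, count with antibodies, though very faint cells may be missed. Otherwise, continue below. This check shows whether staining is countable, but not why it fails.
2. Pretreat the saved sections with hydrogen peroxide and protease. Hybridise an RNAscope eGFP probe (Cat. No. 400281), which also detects YFP and Cerulean, for 2 hours at 40°C. Amplify and develop with Fast Red or TSA Vivid 520.
3. Process matching sections with a negative-control probe. Call a neuron positive when its intensity exceeds the mean plus two standard deviations of that background.
4. Whichever method you use, measure leak by scoring injected Cre-negative mice the same way. With RNAscope, expect signal in under a tenth of their neurons. In Cre-positive reporter mice, up to about a fifth of tag-positive neurons lack the reporter.
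5. Report the percentage of neurons positive for tag mRNA. The probe detects either subunit, but working channels need both.

RNAscope gives countable signal in this system, but it has not been shown to be more accurate than immunostaining.

One possible, untested explanation for the weak staining is that each neuron makes little protein, perhaps because of the short promoter and the need to deliver and recombine each subunit. Alternatively, fixation and autofluorescence may obscure a thin membrane signal, in which case amplified immunostaining might suffice. RNAscope is usable either way.

The problem is known for this construct pair, injected in 8 µL into Nav1.8-Cre mice, with one anti-GFP protocol. Whether it extends to other promoters, doses, routes or Cre lines is not established. Positive neurons remain identifiable in cultures from injected mice. Ordinary fluorescence or antibodies are right for transfected cultures with visible tags and for abundant reporters such as Ai14 tdTomato.

If stained neurons separate clearly from uninjected background, keep the antibodies. Otherwise, count by RNAscope.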